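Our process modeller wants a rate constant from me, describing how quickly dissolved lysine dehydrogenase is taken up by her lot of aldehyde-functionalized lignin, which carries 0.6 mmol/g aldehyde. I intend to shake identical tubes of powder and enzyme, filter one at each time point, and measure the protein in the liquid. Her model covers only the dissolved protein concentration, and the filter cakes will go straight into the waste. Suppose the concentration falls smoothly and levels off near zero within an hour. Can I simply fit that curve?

What would make me hesitate over a lignin this lightly functionalized? If I were making a catalyst, I would, because lysine dehydrogenase recovers far less activity on sparse aldehydes than on dense ones while binding almost completely to both. In that job, disappearance from solution would tell me little about the quality of the product.

Here the cakes are thrown away, and disappearance from solution is the very quantity being modelled. A molecule that has left the liquid counts the same whether it is active or inactive, and whether it is covalently linked or adsorbed. The reason for the poor activity on sparse lignin therefore has no bearing on my answer. Her lot is also the right material, since it is the one her model describes.

I will run the tubes at constant temperature and shaking speed, with the closest time points early on, and plot dissolved protein against time. Then I will fit the decay with her rate equation and send her the constant for the 0.6 mmol/g lignin, along with the mixing conditions.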